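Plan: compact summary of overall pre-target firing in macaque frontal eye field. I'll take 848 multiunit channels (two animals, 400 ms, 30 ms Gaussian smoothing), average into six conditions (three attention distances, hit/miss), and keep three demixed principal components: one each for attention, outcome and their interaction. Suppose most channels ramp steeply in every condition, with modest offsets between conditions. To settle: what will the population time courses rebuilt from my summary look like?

The rebuilt time courses will lack the steep ramp. They will be six comparatively flat traces around each channel's mean, separated by the modest attention, outcome and interaction effects.

Could components tied to task variables miss most of the activity? That requires a large signal shared by all conditions, and the ramp is exactly that. Demixed PCA assigns the time course averaged over conditions to a separate, condition-independent term, and I have kept no component for it. My three components are fitted to reconstruct departures from that average. They can retain differences in slope between conditions, but the common rise will appear only as minor leakage. Since the ramp is steep and the offsets are modest, I would be discarding most of the variance.

To summarise overall firing, I will add one or two condition-independent components, or add each channel's mean time course back, and report variance explained against the full condition averages. The original three components describe only how the conditions differ.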